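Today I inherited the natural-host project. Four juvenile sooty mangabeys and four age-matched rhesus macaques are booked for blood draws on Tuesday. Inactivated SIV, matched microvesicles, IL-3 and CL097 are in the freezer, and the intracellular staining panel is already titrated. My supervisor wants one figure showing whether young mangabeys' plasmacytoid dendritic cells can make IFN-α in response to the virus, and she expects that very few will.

The question is whether they can make it at all, so I have to catch even a short burst. My instinct would be to give the cultures most of a day before stopping secretion. But the message is abundant by 2 hours, and in mangabeys it is falling while rhesus cells keep going. A cell that has released its interferon and gone quiet would look like one that never responded.

So I'll build Tuesday around the 2-hour mark. Blood arriving at noon gets separated at once for both species, since sitting around may dull the mangabey cells. At 13:30 I'll put 4 million cells/mL into 1 ng/mL IL-3. At 14:00 they get virus at 3 µg/mL, CL097 at 10 µM, microvesicles or nothing. At 16:00 all staining wells get brefeldin A at 10 µg/mL. I'll harvest at 08:00 Wednesday.

Support for this exact timing is slim, and juveniles could differ. I'll use spare cells for 4- and 8-hour blocks and an unblocked mRNA time course before describing any animal as deficient.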